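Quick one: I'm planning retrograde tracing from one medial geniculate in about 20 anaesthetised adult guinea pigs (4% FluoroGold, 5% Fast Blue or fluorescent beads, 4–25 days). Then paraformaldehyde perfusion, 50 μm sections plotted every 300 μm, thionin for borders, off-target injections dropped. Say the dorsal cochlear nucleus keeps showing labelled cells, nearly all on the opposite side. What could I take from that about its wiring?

The obvious reading is that dorsal cochlear nucleus neurons send axons directly to the opposite medial geniculate. These tracers travel back from the injection to the cell body and don't ordinarily cross synapses, so a relay through the inferior colliculus wouldn't label them.

What might give me pause is the mixture of tracers and survival times. Beads stay near the deposit and may label fewer cells than FluoroGold or Fast Blue, while a short survival can leave cells faint and a long one can allow some label to be lost. To undo your reading, though, those differences would have to put label into unconnected neurons or favour one side of the brain. They mainly alter brightness and cell numbers, and both cochlear nuclei in each animal share the same tracer and survival time. Four days is generally enough for a pathway of very roughly one to two centimetres, and all three labels persist for weeks. I wouldn't compare raw counts between tracers, but getting the same pattern with each would strengthen the result.

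With borders checked and off-target injections dropped, the straightforward reading holds. You could conclude that the guinea pig dorsal cochlear nucleus has a direct, predominantly crossed projection to the medial geniculate, allowing some of its output to reach the auditory thalamus without a synapse in the inferior colliculus.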